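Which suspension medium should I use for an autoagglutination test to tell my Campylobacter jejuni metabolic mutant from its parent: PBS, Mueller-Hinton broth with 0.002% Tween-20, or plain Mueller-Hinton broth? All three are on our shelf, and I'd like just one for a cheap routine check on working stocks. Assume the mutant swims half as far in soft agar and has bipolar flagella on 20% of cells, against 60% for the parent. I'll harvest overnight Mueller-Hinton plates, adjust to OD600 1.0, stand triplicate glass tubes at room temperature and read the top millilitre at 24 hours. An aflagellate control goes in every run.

A suspension at OD600 1.0 holds a few billion Campylobacter cells per millilitre. With a Brownian collision coefficient of around 5 × 10⁻¹² millilitres per second, each cell meets another every minute or two, even without swimming. Twenty-four hours therefore allows on the order of a thousand encounters, while only a modest number need to succeed to build clumps that settle.

Against that excess, the mutant's defect is small. Autoagglutination depends largely on flagella, and bipolar cells are three times rarer, but many of the remainder may carry one flagellum, and the mutant evidently still swims. Even if sticking fell with the square of the bipolar fraction, a ninefold reduction would leave the equivalent of about a hundred parental encounters. Both strains could thus clear the top millilitre well before the reading. The aflagellate control would stay turbid and make the run look successful, without showing that a partial defect can be resolved.

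PBS is the conventional choice, but its salt screens repulsion and nothing in it hinders adhesion, so this saturation risk is considerable. Plain broth also permits strong agglutination and offers no clear protection. Growth in broth should hardly confuse the reading, because C. jejuni does not multiply appreciably below about 30 °C.

Tween-20 at 0.002% is about 16 µM, or a few million molecules per cell. That is enough to occupy hydrophobic surface sites, yet below the micelle concentration of roughly 60 µM, making lysis unlikely. It is the option most likely to lower the sticking probability enough for flagellar number to become limiting, leaving the mutant suspended while the parent settles. The size of that effect cannot be calculated, and it might suppress agglutination in both strains.

Use Mueller-Hinton broth with 0.002% Tween-20, treating the first run with known parent and mutant stocks as the test of that choice. If their readings separate well beyond the triplicate scatter, adopt it routinely. If they overlap, use soft agar instead, where the twofold difference already distinguishes them.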